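Antibody blots tell biologists which proteins a sample contains. Yet antibodies that strongly stain one subunit of HIV's envelope protein can miss the uncut precursor containing that same subunit. Nobody knows why, but the protein looks more completely processed than it probably is.

Pathologists have similar trouble with a sensitive metal stain. Brain tissue can stain negative while mass spectrometry finds mercury or silver, probably in compounds the stain cannot develop. In each case, success with one form conceals blindness to another.

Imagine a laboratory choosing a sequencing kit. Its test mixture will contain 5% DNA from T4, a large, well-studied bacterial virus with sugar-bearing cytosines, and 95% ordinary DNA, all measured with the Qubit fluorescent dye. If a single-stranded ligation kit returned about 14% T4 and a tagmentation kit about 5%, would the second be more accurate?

The benchmark itself depends on one detector seeing two forms equally, and whatever it overlooks goes into the tube uncounted. With the dye in place of the antibody or stain, and T4 as the elusive form, the laboratory could reward a kit for losing an unnoticed surplus.

Qubit appears to register only about a third of T4's DNA, probably because of its modified bases, so this mixture is nearer 14% T4. Ligation recovers it fairly well, tagmentation less well, and another method, multiple displacement amplification, barely at all. The laboratory should remix thoroughly purified stocks by ultraviolet absorbance before ranking the kits.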